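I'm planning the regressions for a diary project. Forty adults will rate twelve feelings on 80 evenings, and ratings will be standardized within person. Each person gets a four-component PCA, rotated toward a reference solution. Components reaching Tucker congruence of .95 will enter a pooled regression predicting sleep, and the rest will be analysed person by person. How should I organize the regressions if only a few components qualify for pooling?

Best answer: People's differing use of the rating scale is largely handled by your standardization. I'd look at the sorting step, which asks individually fitted solutions to agree almost perfectly. Each fit soaks up noise of its own, and rotation may not untangle what is common from what is personal, so agreement understates true sharing.

With 80 evenings per fit, a dimension that everyone has could be split among dozens of weak individual regressions, costing you the power of pooling.

Settle the sorting first. Identical components often fall short of .95 under even the best rotation, so don't exclude one for scoring .89. Fit all forty diaries in one simultaneous component analysis, with common loadings plus specific ones for clusters of people. Step from zero to four specific components, and choose the point beyond which explained variance hardly rises. Pool the scores of the components still held common, and analyse the others within clusters.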